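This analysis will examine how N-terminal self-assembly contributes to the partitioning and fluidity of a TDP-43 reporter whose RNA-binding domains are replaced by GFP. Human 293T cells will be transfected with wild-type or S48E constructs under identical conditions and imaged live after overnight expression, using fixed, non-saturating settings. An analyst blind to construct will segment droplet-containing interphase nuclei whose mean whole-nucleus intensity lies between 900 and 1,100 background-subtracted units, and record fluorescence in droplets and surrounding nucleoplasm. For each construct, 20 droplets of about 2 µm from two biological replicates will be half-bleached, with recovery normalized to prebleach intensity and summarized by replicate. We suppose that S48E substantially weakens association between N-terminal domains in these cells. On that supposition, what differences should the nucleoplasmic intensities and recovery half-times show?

Your reporter retains two sources of cohesion: head-to-tail association of the N-terminal domains and interactions among the C-terminal low-complexity regions. N-terminal chains link several sticky tails together, so weakening them should raise the concentration needed for condensation and loosen the network inside droplets. With the RNA-binding domains replaced, RNA anchoring is unlikely to mask that change.

Reading nucleoplasmic intensity as a saturation concentration comes from simple, purified mixtures, where the dilute phase stays fixed as total protein rises. In a nucleus with many components, it can drift with expression. Your window limits expression differences to about 20 percent at the extremes, and much less between group means, so this is unlikely to rival a substantial loss of assembly. Matching whole-nucleus means doesn't force the nucleoplasm to match, because protein can still be distributed differently. Requiring droplets may exclude the most affected S48E nuclei, which would tend to understate the effect.

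Half-bleaching likewise assumes a reasonably uniform liquid that mixes slowly enough to follow. Free GFP crosses a micrometre in tens of milliseconds, but a self-associating condensate should take seconds or longer, and matching diameters at 2 µm controls the distance. Recovery will include exchange with the nucleoplasm as well as internal mixing, and a larger soluble S48E pool could increase that contribution. Both processes should speed up with weaker contacts, so this limits conversion of half-times into viscosities without reversing the comparison. Following the unbleached half will help distinguish them.

I would expect S48E to show higher nucleoplasmic intensity, lower droplet-to-nucleoplasm enrichment and shorter recovery half-times than wild type at matched expression. That would indicate that N-terminal assembly promotes partitioning into droplets and makes them less fluid. The directions follow from your supposition, while the sizes will have to come from the measurements.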